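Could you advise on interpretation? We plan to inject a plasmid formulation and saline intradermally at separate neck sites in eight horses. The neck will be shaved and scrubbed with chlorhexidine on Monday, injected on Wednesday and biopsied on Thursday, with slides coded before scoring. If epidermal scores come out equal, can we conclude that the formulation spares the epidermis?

Variation between horses is the obvious worry, but each animal supplies its own control. My concern is that your only reference has itself been through a substantial procedure.

When a control produces some of the effect being sought, the comparison shrinks that effect. Immune cells in collagen droplets can drift outward even in supposedly uniform attractant, possibly because the gel binds some, so subtracting this control understates directed migration.

Your saline sites may likewise supply injury of their own, making a damaging formulation look harmless.

Shaved, scrubbed horse skin can carry microscopic ulcers and inflammation three days later while looking normal. If the controls are ulcerated, equal scores don't establish safety. Biopsy untouched skin and prepared, uninjected skin too, and attribute to the formulation only ulcers exceeding the preparation background. Consider gently clipping on Monday and shaving just before biopsy. That change is untested, but should leave inflammation little time to develop.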